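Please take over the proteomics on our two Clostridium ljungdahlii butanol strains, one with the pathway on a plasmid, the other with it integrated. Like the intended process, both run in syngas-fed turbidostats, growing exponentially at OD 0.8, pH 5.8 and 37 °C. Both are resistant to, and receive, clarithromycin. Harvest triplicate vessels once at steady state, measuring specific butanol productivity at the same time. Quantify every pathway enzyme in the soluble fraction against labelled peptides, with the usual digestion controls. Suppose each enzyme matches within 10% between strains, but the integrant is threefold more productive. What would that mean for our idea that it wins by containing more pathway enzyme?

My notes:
Our idea predicts more of at least one limiting enzyme in the integrant. Flux ordinarily rises no more than about in proportion when all pathway enzymes rise together, so a 10% difference falls far short of threefold. What I need to settle is whether matching measurements could conceal a real excess.

Timing would be the strongest objection in a batch culture, where butanol accumulates over days and one harvest can miss the period when the strains differed. Here both grow exponentially at steady state, productivity is a specific rate measured at harvest, and the intended process runs the same way. There is no later solventogenic phase for me to miss. The protein and the rate describe the same cells under the conditions we care about.

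Plasmid loss could leave a mixture of producers and empty cells. Clarithromycin works against that, since it holds up reasonably at pH 5.8 and is continually supplied, and the usual resistance modifies the ribosome without clearing the drug for neighbours. Copy number could still vary between cells, but abundance and productivity are averaged over the same population. Any effect of uneven distribution would be a different explanation from the integrant containing more enzyme.

Could I be counting the wrong material? Inclusion bodies would inflate a whole-cell measurement in the plasmid strain, but I am measuring the soluble fraction. Every enzyme is covered, with labelled standards and digestion controls, so an overlooked step or a threefold recovery bias is implausible. Soluble protein can still be inactive or short of cofactor, although that again concerns output per enzyme, as would differences in acetyl-CoA supply, reducing power or plasmid burden.

With triplicates that agree reasonably, I would confidently take this result as refuting our idea under process conditions. The integrant would be getting about three times the butanol flux from essentially the same amount of soluble enzyme, for a reason these data do not identify. I will run the harvest as designed and report it that way.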